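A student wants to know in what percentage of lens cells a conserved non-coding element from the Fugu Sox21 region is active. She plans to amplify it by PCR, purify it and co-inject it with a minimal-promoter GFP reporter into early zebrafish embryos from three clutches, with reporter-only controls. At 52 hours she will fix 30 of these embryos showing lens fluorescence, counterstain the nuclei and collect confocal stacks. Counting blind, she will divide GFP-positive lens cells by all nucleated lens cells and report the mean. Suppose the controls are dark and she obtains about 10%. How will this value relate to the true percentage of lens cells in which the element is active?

A cell can only report the element's activity if it has inherited the injected DNA. Co-injected fragments join into concatemers that remain largely extrachromosomal and are shared unevenly during cleavage, so many lens cells will have no working element-reporter combination. Her denominator nevertheless includes them all. This effect is large: an element active throughout the lens could easily label only a tenth of it.

Choosing fluorescent embryos pushes the mean upwards, as could GFP persisting after activity has stopped. However, a few bright cells are enough for an embryo to qualify, so these effects are unlikely to offset the missing DNA.

Transient assays can also give ectopic expression, raising the question of whether this is a lens enhancer at all. Dark controls and recurring lens signal in 30 embryos make sporadic expression an unlikely explanation.

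Her 10% will therefore most likely be a substantial underestimate, reflecting DNA delivery and retention as much as enhancer activity. The true value could be several times higher, and these data provide no correction factor. She should count lens cells at 52 hours in the offspring of several independent stable transgenic lines, where every cell carries the construct. For now, she can report lens enhancer activity with mosaic labelling.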